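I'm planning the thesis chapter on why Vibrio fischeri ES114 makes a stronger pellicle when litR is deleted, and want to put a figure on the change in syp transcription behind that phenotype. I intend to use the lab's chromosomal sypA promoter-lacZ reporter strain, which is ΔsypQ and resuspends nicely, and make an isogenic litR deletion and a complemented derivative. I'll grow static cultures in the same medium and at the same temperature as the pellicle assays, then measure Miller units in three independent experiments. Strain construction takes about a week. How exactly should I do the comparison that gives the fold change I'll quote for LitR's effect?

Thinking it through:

What should this number describe? It should describe syp transcription in cultures that are making the pellicle. Does the reporter strain do that? I expect not. SypQ is a glycosyltransferase needed for the Syp polysaccharide, which is presumably why the strain resuspends so well.

Does that matter if medium and temperature match? In a static culture, I think it does. Cells that build a pellicle hold themselves at the air surface. They pack together, retain signals and consume oxygen before it reaches the cells below. Cells without the matrix remain dispersed or sink. These differences grow as the culture ages. LitR is itself controlled by quorum signals, so its effect could depend on the crowding that the matrix creates. Blocking polysaccharide assembly might also alter envelope signaling.

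Would an isogenic comparison cancel this out? Not necessarily. The litR mutant normally builds more pellicle than its parent, so removing the matrix changes their surroundings unequally. Complementation and three repeats would confirm a reproducible effect, but only in the ΔsypQ background. I consider a misleading fold change a real risk, though I cannot predict its size or direction.

Can I measure cells that stick together? Yes, but clumps make optical density unreliable, so ordinary Miller units would mislead.

I would therefore put the same reporter in a sypQ-intact background and build the parent, litR deletion and complemented strains there. Grow them statically, side by side, and harvest at the time the pellicle phenotype is scored. Collect each whole well, including the pellicle, lyse it thoroughly, and express β-galactosidase activity per milligram of protein. Calculate the mutant to parent ratio within each of the three experiments. Quote the geometric mean with a confidence interval calculated from the log ratios, and show the complemented strain beside it. Describe this as the change in sypA promoter activity accompanying the stronger pellicle, since the ratio alone cannot establish cause.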